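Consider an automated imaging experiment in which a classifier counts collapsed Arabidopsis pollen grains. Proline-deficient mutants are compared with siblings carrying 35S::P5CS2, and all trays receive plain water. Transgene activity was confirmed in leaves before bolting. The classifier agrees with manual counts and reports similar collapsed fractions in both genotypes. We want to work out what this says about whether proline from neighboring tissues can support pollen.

Activity was confirmed before any flowers existed. Write floral proline approximately as P = N + T, the native and transgenic contributions. If 35S-driven P5CS goes silent at flowering, T approaches zero, and the genotypes match whether or not rescue is possible. Discarding silent lines may leave none.

To restore T, water with 100 mM NaCl twice weekly from flowering onset onward. Salt can also raise N, so estimate T as salted transgenic minus salted mutant. Evidence for recovery is thin, so verify that T is clearly positive, P approaches unstressed wild type, and salted wild-type pollen stays normal.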